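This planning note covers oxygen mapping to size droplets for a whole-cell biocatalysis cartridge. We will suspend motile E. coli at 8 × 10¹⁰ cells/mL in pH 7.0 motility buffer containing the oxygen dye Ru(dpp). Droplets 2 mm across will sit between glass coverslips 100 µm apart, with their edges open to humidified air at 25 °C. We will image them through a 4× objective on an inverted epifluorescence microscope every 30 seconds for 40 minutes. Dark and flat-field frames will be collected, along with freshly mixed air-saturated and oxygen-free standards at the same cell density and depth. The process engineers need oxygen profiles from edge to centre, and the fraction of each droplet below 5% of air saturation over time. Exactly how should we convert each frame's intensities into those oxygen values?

Our natural starting point is the Stern–Volmer relation, but it only works on intensities if oxygen alone changes the brightness. Suppose we see a dim rim and a bright centre. What else could have drawn that picture?

Flat-fielding handles uneven illumination, the coverslips fix the depth away from the meniscus, and humidification limits evaporation. Bleaching should be modest with brief exposures. Matching cell density handles scattering, but only while the cells remain evenly spread.

We can't assume they will. Motile E. coli follow oxygen gradients, and at roughly 20 µm/s they swim a path equal to our radius in 1,000/20 = 50 seconds. Even with tumbling, 40 minutes gives them time to form bands. At this density, a band could change scattering and carry bound dye with it, mimicking or masking an oxygen change just where we want to locate the 5% boundary. Freshly mixed standards cannot correct that, and a nonmotile strain would change the consumption pattern the engineers need.

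A reference dye would help only if it distributed like Ru(dpp). Luminescence lifetime is largely independent of local dye concentration and light loss, so we should add gated or modulated detection and convert through lifetime.

For each time point, we collect two equal-width, dark-subtracted gates, I₁ and I₂, separated by Δt, and calculate τ = Δt/ln(I₁/I₂) at each pixel. With τ₀ from the oxygen-free standard and τair from the aerated one, percent air saturation is 100 × (τ₀/τ − 1)/(τ₀/τair − 1). We average by distance from the edge for profiles. At constant depth, the fraction of droplet pixels below 5 gives the volume fraction.

We need two calibration precautions. The air standard should contain respiration-blocked cells, since live ones could deplete it within minutes or less. We should also check a similarly blocked standard at 5% of air saturation, because cell-bound dye may quench nonlinearly.

We can be fairly confident of an oxygenated rim around a large depleted core. How badly cell movement would distort plain intensities is uncertain, so we should size the droplets from the lifetime maps.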